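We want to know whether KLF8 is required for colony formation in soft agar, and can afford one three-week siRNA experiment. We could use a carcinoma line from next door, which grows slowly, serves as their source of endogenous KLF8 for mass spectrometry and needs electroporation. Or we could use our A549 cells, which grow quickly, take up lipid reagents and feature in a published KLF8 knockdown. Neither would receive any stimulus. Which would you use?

Your options rest on different kinds of evidence. In one, the molecule itself is identified, and in the other its presence is inferred from a report of removing it. The second kind is weaker than it sounds, as antibodies can cross-react and relative qPCR makes even a negligible control equal to one. Without real target, normal colony numbers would wrongly count against KLF8, and fewer colonies would probably reflect off-target toxicity.

Use your neighbours' line. Whatever the published experiment achieved, untreated A549 generally has almost no KLF8 mRNA, and is unlikely to repay your one attempt.

Before committing, look up both lines in the untreated controls of several unrelated RNA-seq studies. You want KLF8 consistently well above one part per million of the protein-coding total. Next, run intron-spanning qPCR on both stocks under your assay conditions, with positive, no-template and no-reverse-transcriptase controls. A lag of five or more cycles behind the housekeeping gene TBP should give you pause. Pour the agar only when the chosen cells show clear KLF8 expression.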